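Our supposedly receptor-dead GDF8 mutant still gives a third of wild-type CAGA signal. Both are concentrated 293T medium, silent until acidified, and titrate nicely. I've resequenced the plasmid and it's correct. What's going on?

My best bet is that acid is activating something else in the medium, plausibly TGFβ. 293T cells secrete some latent TGFβ1, and any serum adds more. It concentrates along with your GDF8, stays silent until acidified and drives CAGA at low picomolar levels, so it would titrate just as nicely.

The quickest test is to concentrate and acidify empty-vector medium identically and run it beside both preparations, with acidified, neutralized buffer to catch pH artifacts. At a dose below saturation, test each alone, with a pan-TGFβ antibody such as 1D11 (10 to 20 µg/mL), and with 100 nM GASP1, which selectively blocks GDF8 and GDF11, preincubating for 30 to 60 minutes after neutralization. Follistatin (about 1 µg/mL, in molar excess over GDF8) can substitute for GASP1 but also blocks activins. Check that your antagonist silences a comparable dose of mature GDF8. SB431542 won't help, because it blocks signaling by all these ligands.

- If the empty-vector medium signals and 1D11 silences the mutant while GASP1 doesn't affect it, it's TGFβ and your mutant is probably dead as designed. Wash the producer cells well, collect in serum-free medium and keep 1D11 in the assay, since background can persist without serum. Your wild-type values will contain this background too, so count only what GASP1 blocks, converting readings to concentrations on a GDF8 standard curve before subtracting.
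- If the empty-vector medium is quiet and GASP1 silences the mutant, it probably retains real activity. Single substitutions often just weaken binding, and concentrated ligand can overcome that. Compare full dose curves after matching mature GDF8 on a reducing Western, since a third of the signal could hide a large potency loss if wild type is saturating. For a true null, add a second substitution at the type II receptor interface and recheck secretion.
- If the empty-vector medium signals and follistatin blocks it, suspect endogenous activin, although that fits less well because it should also signal before acidification. An activin A neutralizing antibody would test this.

To confirm without acid, add untreated media to reporter cells transfected a day earlier with TLL2, which cleaves the GDF8 prodomain. Wild type should signal, while a dead mutant should match empty vector.

Should the activity look like GDF8 but vanish with a fresh preparation, suspect wild-type carryover, and give each construct its own concentrator. If background remains troublesome, purify the latent complexes through a tag on the prodomain before acidifying them.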